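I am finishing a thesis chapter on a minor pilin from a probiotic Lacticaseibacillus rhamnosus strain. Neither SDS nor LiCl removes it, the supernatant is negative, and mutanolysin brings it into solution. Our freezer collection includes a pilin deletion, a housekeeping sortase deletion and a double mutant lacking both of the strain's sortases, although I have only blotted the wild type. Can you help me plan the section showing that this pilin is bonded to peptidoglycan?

Thaw the double mutant first. A pilin can give exactly your result with no sortase at all, because washes miss some non-covalent interactions and wall digestion frees retained proteins regardless of linkage. Nobody knows how common this is, so test yours. The single mutant is insufficient because its pilus sortase remains active.

Run the wild type, double mutant and pilin deletion together, using the last to verify the antibody. Collect supernatants, then divide the cells among buffer, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, 60 minutes), and mutanolysin in 0.5 M sucrose plus protease inhibitors. Normalize to optical density times culture volume, and verify extraction of a known non-covalently bound protein.

If losing both sortases sends pilin into the supernatant or washes, write "sortase-dependent anchoring," even if much stays behind. Otherwise, keep to "tight wall association" and examine purified walls after boiling in SDS. Showing the bond directly takes chemistry, such as mass spectrometry of the peptidoglycan-linked peptide.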